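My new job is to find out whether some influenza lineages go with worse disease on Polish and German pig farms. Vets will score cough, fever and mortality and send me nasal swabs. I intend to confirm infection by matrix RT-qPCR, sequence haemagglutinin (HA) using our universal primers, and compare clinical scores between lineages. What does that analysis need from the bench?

Above all, it needs a lineage for as many farms as possible. There is a universal HA set that fails to produce usable sequence from most European pig swabs, strong ones included. My plan could therefore discard most of my clinical records.

I will type by lineage-specific multiplex RT-qPCR first, since it handles weak swabs. Whatever it misses goes to sequencing with the pan-HA-SIV pool, which retrieves around two in three universal failures.

I need one pair each for avian-derived H1, human-derived H1, pandemic 2009 H1 and H3, with 5 pmol of every primer per 25 µL one-step SuperScript III/Platinum Taq reaction. My programme will be 48°C for 30 min, 94°C for 2 min, 45 cycles (94°C for 30 s, 55°C for 30 s, 68°C for 40 s) and 68°C for 2 min.

Swabs beyond matrix Cq 30 will seldom sequence, so I will compare severity between typed and untyped farms too. Since my viruses postdate 2015–2016, I will first try both primer sets on about eight swabs below Cq 28 spanning our lineages. I am ordering the multiplex reagents and the pool today.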